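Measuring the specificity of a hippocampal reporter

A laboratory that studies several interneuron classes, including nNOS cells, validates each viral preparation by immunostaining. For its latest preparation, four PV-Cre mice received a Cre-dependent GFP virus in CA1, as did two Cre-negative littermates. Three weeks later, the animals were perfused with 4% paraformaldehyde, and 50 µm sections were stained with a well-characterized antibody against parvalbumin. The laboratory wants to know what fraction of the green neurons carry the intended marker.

An overlap count is trustworthy only if the marker remains detectable after fixation. This becomes a problem when the marker is hippocampal nNOS, which 4% paraformaldehyde can obscure enough to make correctly targeted cells look negative. Brief fixation in 1% is then appropriate. Here the antigen is parvalbumin, which established antibodies detect well after 4% perfusion. The existing sections are suitable, and the ordinary procedure applies.

1. Select sections at regular intervals through the injected region, including its edges as well as its center.

2. Inspect the staining. Parvalbumin somata should be evident in and near the pyramidal layer, with a mesh of terminals surrounding unstained pyramidal cell bodies. A section processed without primary antibody shows the background contributed by the tissue and secondary antibody.

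3. Collect confocal stacks at constant settings, acquiring the channels sequentially. Restrict analysis to depths that the antibody has penetrated.

4. Mark every GFP-positive soma in the sampled volume while viewing only the green channel. This prevents the marker from influencing which cells are included.

5. Display the parvalbumin channel and classify each marked soma against a criterion chosen in advance. Work in single planes, since terminals wrapped around a negative cell can resemble cytoplasmic staining in a projection.

6. Calculate specificity for each animal as 100 × somata containing both GFP and parvalbumin / all GFP-positive somata. Present the four values, their mean and their spread, together with the fixation and antibody used.

7. Examine the Cre-negative littermates at the same settings for recombinase-independent expression.

The result can be read in the usual way. High overlap with essentially blank controls supports specific targeting. A substantial population of green cells without parvalbumin warrants investigation of viral dose, recombination in the vector stock, or the driver line. Nothing in this design calls for another cohort prepared with weaker fixative.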